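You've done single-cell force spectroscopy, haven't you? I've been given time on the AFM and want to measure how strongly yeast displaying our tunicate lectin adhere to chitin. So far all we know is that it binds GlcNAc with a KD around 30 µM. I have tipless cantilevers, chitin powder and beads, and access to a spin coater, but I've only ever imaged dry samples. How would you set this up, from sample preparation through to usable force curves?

I haven't run experiments myself, but I'd glue one yeast cell to a cantilever and press it against an immobilized chitin bead in buffer.

1. Check adhesion in a tube first. If your lectin needs terminal GlcNAc, untreated chitin may offer too few accessible chain ends, despite that KD. Compare displaying and control yeast on untreated beads and beads partially digested with chitinase to create ends, washing away released sugars. If digestion helps, take both preparations to the AFM.
2. Fix beads to a dish with a thin smear of epoxy, keeping their tops clean and wet. Rinse well.
3. Coat cantilevers of about 0.03 to 0.1 N/m with polydopamine (4 mg/mL dopamine in 10 mM Tris, pH 8.5, for an hour).
4. Equilibrate for 30 minutes in filtered binding buffer, with calcium if required, checking for trapped bubbles. Calibrate sensitivity on glass, then stiffness by thermal tune.
5. Add very dilute yeast, press onto one cell at 1 to 2 nN for a minute, and lift.
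6. Probe a bead's apex at 0.5 nN and 1 µm/s, with 0.1 to 5 second contacts and at least 5 µm retraction.
7. Collect about 50 curves per condition from each of ten cells, extracting peak force and detachment work from those returning to baseline.

Expect individual ruptures of tens to perhaps 150 pN, though KD doesn't predict force. Non-displaying yeast and competition with 50 mM GlcNAc will establish specificity.

If the beads are too soft or uneven, spin-coat chitosan from dilute acetic acid, neutralize and reacetylate with acetic anhydride in methanol. If the beads needed digestion, the film may too. Spend your first session practising in liquid without cells.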